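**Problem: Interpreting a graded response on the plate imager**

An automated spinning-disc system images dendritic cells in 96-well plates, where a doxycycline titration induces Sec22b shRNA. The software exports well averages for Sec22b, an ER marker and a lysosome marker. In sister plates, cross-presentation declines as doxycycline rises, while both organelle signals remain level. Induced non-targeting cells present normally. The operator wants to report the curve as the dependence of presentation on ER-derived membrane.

**Possible cause:** The titration may also be removing storage endosomes. Sec22b shRNA can leave very few of these compartments, identified by insulin-regulated aminopeptidase (IRAP) and syntaxin 6, with no warning from ER or lysosome channels. Without IRAP, peptide trimming suffers and phagosomes mature sooner, so presentation falls even if ER material arrives. Either mechanism could give a smooth curve.

**Remedy:** The essential change is to measure both endosome markers alongside Sec22b in individual cells.

1. Assign wells to IRAP, syntaxin 6 with GM130, and a LAMP1 or TAP1 control. Add EEA1 wells if available, and stain Sec22b in all of them.
2. Turn off automatic exposure. Capture at least ten confocal planes below saturation, using the same settings for both hairpins.
3. Export single-cell mean intensities and plot each marker against Sec22b. Endosome loss appears as a strong positive association for IRAP and syntaxin 6. Expect a slight association for EEA1, an inverse one for GM130 and none for the control. If both endosome markers stay normal, this cause is improbable.
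4. Build a Golgi mask on summed planes, because syntaxin 6 also resides in the trans-Golgi network. Compute (outside integrated density / outside area) / (inside integrated density / inside area). Compare conditions to separate a shift in location from a uniform decrease.
5. At doses showing depletion, scale up for a 20-minute ovalbumin bead pulse with zero- and 40-minute chases. Read LAMP1, Rab7 and residual ovalbumin on isolated phagosomes by flow cytometry. Quicker marker acquisition and digestion mirror IRAP deficiency.
6. Quantify ER input independently through phagosomal TAP or calnexin, preferably including IRAP-null cells. Chemical inhibition is unsuitable because it suppresses presentation without evident effects on maturation.

**Limits:** Endosome loss has been seen in mouse marrow-derived cells with one hairpin, which reportedly has off-target effects. It has not been shown to explain the functional defect. Confirm by Sec22b knockout, or show that a resistant construct recovers both the compartment and presentation.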